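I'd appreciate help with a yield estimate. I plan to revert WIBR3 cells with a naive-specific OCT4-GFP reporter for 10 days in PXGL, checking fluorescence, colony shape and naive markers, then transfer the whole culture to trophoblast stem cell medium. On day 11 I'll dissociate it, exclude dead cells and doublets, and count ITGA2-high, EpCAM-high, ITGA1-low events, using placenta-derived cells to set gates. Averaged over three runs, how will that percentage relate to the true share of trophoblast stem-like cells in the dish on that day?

Let's follow the cells from the PXGL dish. We transfer everything, so incompletely reverted or already trophoblast-like cells come along. The reporter, morphology and marker checks make a large hidden population unlikely, although a small one could expand. More importantly, that changes where the day 11 cells came from, and we are only asking how many are there. A trophoblast stem-like cell belongs in both the true share and our count, whatever its ancestry.

Next we dissociate and discard dead cells and doublets. Uniform losses cancel in a percentage, so only selective losses matter. Tight epithelial colonies could leave clumps and lower our figure, while losing large fused cells would raise it. As a rough illustration, if the true share is 30% and we recover target cells a fifth less efficiently than the rest, we read about 26%. Reading half the true share would need roughly a 2.5-fold recovery difference, which is unlikely with thorough dissociation of cells that are routinely passaged enzymatically.

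Finally we gate. EpCAM alone would admit residual pluripotent cells, but requiring placental levels of ITGA2 and low ITGA1 removes most of those and the differentiating extravillous cells. Some other epithelial cells may slip in, and some immature converts may fall outside, which should mostly blur the boundary.

We should therefore expect the average to approximate the true day 11 share, with modest error and no compelling reason for a large bias in either direction. We can report it as the percentage of live single cells with that surface phenotype. It is not the fraction of starting naive cells that converted, because growth and death intervene.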